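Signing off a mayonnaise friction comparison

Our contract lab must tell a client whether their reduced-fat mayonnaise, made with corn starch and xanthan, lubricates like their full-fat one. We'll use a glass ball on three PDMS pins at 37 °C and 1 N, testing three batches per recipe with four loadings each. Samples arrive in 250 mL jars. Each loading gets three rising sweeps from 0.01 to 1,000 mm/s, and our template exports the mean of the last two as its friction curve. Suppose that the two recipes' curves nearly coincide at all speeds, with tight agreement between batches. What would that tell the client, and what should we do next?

The mayonnaise leaves the jar as an intact emulsion, structured by packed oil droplets in one recipe and partly by starch and xanthan in the other. Spooning and warming disturb it somewhat, but both recipes get the same treatment, and twelve loadings each should cover ordinary sampling variation.

During the first sweep, the contact meets something close to that product. By the end, the material has been rubbed under load at up to a metre per second. Droplets may have coalesced, swollen starch may have broken up or been excluded, and bulk sample may have been thrown clear. Because PDMS is hydrophobic, released oil can remain on the pins when the speed drops again.

The second and third sweeps start from that state, and they are the only ones your template exports. Both recipes could contain ample oil to coat such a small contact, so their curves could coincide because both leave a similar film. Tight batch agreement would not distinguish this from real equivalence, since breakdown can be very repeatable. Discarding the first sweep as running-in suits a stable lubricant, but here it removes the measurement closest to fresh mayonnaise, which is eaten within seconds.

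The match could still be real, as oil may dominate the contact from the start and the thickeners may reproduce the full-fat viscosity. The first sweeps bear directly on that. Their slowest points may include start-up effects, but a recipe difference sustained over a range of speeds and across batches would be hard to dismiss. None of the sweeps includes saliva, whose amylase attacks starch.

Matching curves would show similar friction after heavy shearing, with a real but unproven risk that this hides a difference between the fresh products. Before signing off, retrieve the first sweeps, repeating fresh loadings if they were not saved, and base the recipe comparison on those, reporting the later sweeps separately. State that these saliva-free measurements do not establish equal mouthfeel.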